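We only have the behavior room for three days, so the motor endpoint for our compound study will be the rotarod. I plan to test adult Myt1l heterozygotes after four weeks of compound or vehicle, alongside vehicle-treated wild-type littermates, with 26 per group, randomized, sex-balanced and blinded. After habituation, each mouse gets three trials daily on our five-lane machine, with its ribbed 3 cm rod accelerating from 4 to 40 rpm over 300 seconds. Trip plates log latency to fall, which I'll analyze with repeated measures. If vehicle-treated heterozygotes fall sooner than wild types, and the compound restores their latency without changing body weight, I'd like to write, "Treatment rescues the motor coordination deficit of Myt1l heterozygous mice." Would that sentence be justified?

Your sentence needs both a trustworthy latency difference and a reason to read it as coordination. Randomization, blinding, littermates and 26 mice per group serve the first well. Unchanged body weight removes the possibility that treatment helps merely by making mice lighter, and nine trials let you see whether the groups differ from the outset or in how they learn.

That leaves what the trip plate actually records, which is when a mouse lands. On a ribbed 3 cm rod, a mouse that can no longer keep pace can grip the ridges and ride around while the clock runs. Latency then combines time spent walking with time spent clinging. If your heterozygotes have a weaker grip or lower muscle tone, which is plausible with Myt1l loss, they could lose their footing at the same speed as wild types yet fall sooner. A compound that improved grip or encouraged clinging could then restore latency without improving coordination. Neither blinding nor stable weight excludes this, and the plate records could not reveal it afterward.

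You can address that within your three days, because the distinction is visible during the trials you already plan. One observer will struggle to time five lanes, but a camera can cover them all. Stopping the clock at the first ride around the rod removes most of the extra time gained by hanging on, although strength and endurance still contribute somewhat to walking.

So the sentence would not be justified by trip-plate latency alone. Keep the design, film every trial, and specify in advance that the primary endpoint is time to the first full passive rotation or fall, whichever comes first, scored blind. If the deficit appears on that measure, and treated heterozygotes outperform vehicle-treated ones and approach wild types, write, "Treatment rescues the rotarod performance deficit of Myt1l heterozygous mice, consistent with improved motor coordination."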